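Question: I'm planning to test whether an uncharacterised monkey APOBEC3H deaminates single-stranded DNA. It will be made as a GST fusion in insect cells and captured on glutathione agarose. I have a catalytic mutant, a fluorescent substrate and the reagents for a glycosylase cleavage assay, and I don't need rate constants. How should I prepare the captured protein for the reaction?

Best answer: With a new protein, you have no independent way to tell whether your preparation has preserved its function. Anything lost during isolation is then easily written up as something nature never supplied.

A close relative suggests where to look. GST-tagged human APOBEC3H haplotype I from insect cells reportedly can lose all detectable activity upon elution, despite working on the resin. That is one construct, and the cause is unknown, so for yours it's only a suspicion. Still, if it behaves similarly, an eluate alone would have you claiming that this species has a dead enzyme.

As with the human fusion, start on freshly washed beads. On the day of capture, mix 18 µL of 50% slurry with 2 µL of 1 µM substrate, keep it suspended for two hours at 37°C, and process the supernatant. Treat the mutant identically. Elute another portion of the same batch and test it alongside, matching protein on a stained gel. If both work, use whichever is convenient. If only the beads work, that points to loss during elution, so score the enzyme as active and carry on with beads.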